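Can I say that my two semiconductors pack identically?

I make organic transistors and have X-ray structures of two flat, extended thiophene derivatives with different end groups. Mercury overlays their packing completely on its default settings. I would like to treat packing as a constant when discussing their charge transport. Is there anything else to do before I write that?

Best answer: Yes. With such flat molecules, Mercury's default 15 may all belong to one double layer, so different stacking goes unseen. Repeat with 20 to 30, preferably 30, allowing molecular differences, and check visually that the cluster reaches past that double layer.

Then compare the common cores in XPac and look at which molecules its shared arrangement, or construct, contains. It can announce 3-D similarity after matching only every second molecule.

Call your semiconductors isostructural only if a 3-D construct leaves no molecule out and the bigger cluster matches in full.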